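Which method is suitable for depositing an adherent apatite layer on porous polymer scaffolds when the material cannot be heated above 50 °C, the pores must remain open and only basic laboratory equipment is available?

Use biomimetic coating in simulated body fluid (SBF), after activating the surface and seeding it with calcium phosphate. It works at 37 °C, needs little more than an incubator and a pH meter, and grows a thin layer that follows the pore walls.

First wet the scaffold with 70% ethanol, if the polymer tolerates it, and exchange into water. For polyesters, create anchoring carboxyl groups with sodium hydroxide at room temperature. Start with 1 M for an hour for polycaprolactone, or 0.1 M for 10 to 30 minutes for PLA or PLGA, which degrade faster. Rinse until neutral. Skip this treatment for collagen and other hydrophilic polymers.

To seed it, dip the scaffold in 0.2 M calcium chloride, water, 0.2 M dipotassium hydrogen phosphate and water again, about a minute each, for three cycles. Then suspend it in 1.5 times strength SBF at pH 7.3 to 7.4 and 37 °C for three to seven days. Use smooth plastic containers and about 50 mL per small scaffold, agitate gently, and replace the solution daily or whenever it clouds. Finish by rinsing in water and air drying.

The usual failure is a crusted exterior with a bare core. Draw each solution through the pores with a syringe to remove trapped air, and if the openings still narrow, shorten the soak or use normal-strength SBF. Cut a spare scaffold in half and stain it with alizarin red, beside an uncoated control, to check penetration. Weighing before and after brief sonication gives a rough test of adhesion, and XRD or FTIR on one sample can confirm apatite.

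If speed matters most, tenfold SBF coats within hours, but clogs fine pores more easily and may deposit precursor phases. For inert or alkali-sensitive polymers, replace the hydroxide step with polydopamine, using 2 mg/mL dopamine in 10 mM Tris at pH 8.5 overnight, provided a brown scaffold is acceptable.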